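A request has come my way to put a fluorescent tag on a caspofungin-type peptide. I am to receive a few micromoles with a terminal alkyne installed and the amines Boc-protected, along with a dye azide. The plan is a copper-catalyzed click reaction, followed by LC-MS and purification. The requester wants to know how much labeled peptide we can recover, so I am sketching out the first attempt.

Most chemists would reach for copper and ascorbate alone, reasoning that protected amines can no longer interfere. I can't rely on that. Protected propargyl caspofungin can still fail entirely with fluorescein azide, while 2,2′-bipyridine can lift the recovery to something like three quarters. That is the pairing for which the effect is known, and it gives me the best opening recipe for a close relative.

So bipyridine goes in immediately. I'll dissolve the peptide in DMF at about 8 mM with two equivalents of azide. For want of established loadings, I'll begin with 0.2 equivalents of copper(I) iodide, 0.2 of bipyridine and 0.4 of sodium ascorbate.

One lab's result doesn't always carry over to another, so I'll reserve a sliver of peptide for an identical mixture minus the ligand. Both will stand at room temperature for four hours before I compare their LC-MS traces. More triazole with bipyridine would justify using it again, though it wouldn't show that the peptide had been holding the copper. I'll add bipyridine to the reagent list now and start the two vials together.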